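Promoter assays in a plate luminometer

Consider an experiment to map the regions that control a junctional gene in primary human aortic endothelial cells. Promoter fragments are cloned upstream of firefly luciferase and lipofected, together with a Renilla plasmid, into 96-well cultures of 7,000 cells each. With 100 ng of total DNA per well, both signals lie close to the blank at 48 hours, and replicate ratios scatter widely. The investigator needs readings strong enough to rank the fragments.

Inhibit TBK1 and IKKε for the first day of transfection, and reduce total DNA to 2.5 µg per million cells. Here that means about 18 ng per well, counting both plasmids. These kinases relay cytosolic DNA sensing into an interferon response that appears to restrict plasmid expression. Loading more DNA supplies more of the trigger, while raising detector gain creates no additional enzyme.

Bring the fully supplemented medium to 5 µM MRT67307, then add the complexes at once. Four hours later, rinse and feed with medium **that also contains 5 µM MRT67307**. Neither pretreatment nor the four-hour exposure is sufficient alone. Change to plain growth medium at about 24 hours, since longer dosing brings no benefit, and read the plate at about 48 hours.

A roughly four- to fivefold gain in protein is a reasonable expectation. That estimate rests mainly on immunoblots, so include inhibitor-free wells to check it for luciferase. Treat all fragments and the promoterless control identically, and confirm a normal response to a known stimulus. Promoters tied to inflammation, autophagy or metabolism require verified pathway recovery or another method.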